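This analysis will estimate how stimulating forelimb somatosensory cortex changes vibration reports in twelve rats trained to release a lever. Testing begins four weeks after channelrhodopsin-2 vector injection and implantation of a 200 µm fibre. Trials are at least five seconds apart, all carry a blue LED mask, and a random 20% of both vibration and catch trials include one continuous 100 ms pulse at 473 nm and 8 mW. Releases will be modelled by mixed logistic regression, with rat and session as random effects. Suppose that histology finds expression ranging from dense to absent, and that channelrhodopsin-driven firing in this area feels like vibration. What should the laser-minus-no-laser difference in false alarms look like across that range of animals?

A false alarm on a laser trial could come from channelrhodopsin-driven firing or from something else the light does. The first candidate is heat. Delivering 8 mW through a 200 µm fibre gives about 250 mW/mm² at the tip, and sustained illumination at that level can alter firing without any opsin. Each pulse, however, deposits only 0.8 mJ, giving a rough local rise of a few tenths of a degree at most. Pulses are at least five seconds apart and average at least 25 seconds apart, so little heat accumulates. A convincing touch-like sensation would probably require much stronger or longer heating.

The second candidate is vision, since blue light can escape at the connector or scatter through tissue to the retina. To generate false alarms, it would have to be distinguishable from the mask and also prompt a release. The mask makes the former less likely, and because the laser occurs equally often on vibration and catch trials, it gives no information about when releasing pays. The mask itself is far too weak after passing through the headcap and tissue to drive the opsin appreciably, and it is present on both sides of the subtraction.

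The fibre and injection can also damage cortex and shift a rat's baseline performance. That damage is the same on interleaved laser and no-laser trials, so it could weaken the response but would not create a difference.

The laser-minus-no-laser difference should therefore be near zero in rats without expression and increasingly positive with denser expression beneath the fibre. It may show a threshold at sparse expression and a plateau once the sensation is reliably detected, with scatter from fibre placement and each rat's response criterion. A laser-by-expression term and a by-rat laser slope will capture this gradient, with the non-expressing animals serving as a check on the effects of light alone.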